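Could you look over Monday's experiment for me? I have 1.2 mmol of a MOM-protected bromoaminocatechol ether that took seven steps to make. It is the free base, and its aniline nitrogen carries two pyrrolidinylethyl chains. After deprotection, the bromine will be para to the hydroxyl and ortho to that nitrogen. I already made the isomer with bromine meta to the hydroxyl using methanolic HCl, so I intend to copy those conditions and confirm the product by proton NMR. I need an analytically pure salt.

Methanolic HCl is the standard reagent, but here it can strip off bromine and put chlorine in its place, and your other isomer offers no assurance. This arrangement of donors probably favors protonation at the brominated carbon. Use HBr, so that any halogen released is Br₂ and can restore your compound.

Precedent is sparse, so run a tenth of these amounts first.

1. Cool the substrate in 12 mL of dry methanol to −60 °C in the hood, with no chloride or electron-rich scavengers present.
2. Add 0.36 mL of acetyl bromide gradually, allowing for the heat released.
3. Give it 30 minutes cold and about 12 hours at room temperature.
4. Confirm completion and evaporate directly to the hydrobromide.
5. Run LC-MS, because the chloride mimics your product's NMR splitting. Look for a 3:1 pair 44 units below the product's ⁷⁹Br ion and a halogen-free ion 78 below.
6. Get an elemental analysis before calculating the yield. All three nitrogens may be protonated, giving a trihydrobromide.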